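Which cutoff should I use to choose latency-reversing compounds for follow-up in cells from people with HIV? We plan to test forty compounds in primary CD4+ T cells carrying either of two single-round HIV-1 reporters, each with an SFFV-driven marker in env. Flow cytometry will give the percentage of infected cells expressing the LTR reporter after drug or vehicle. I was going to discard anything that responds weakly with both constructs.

Any cutoff could discard useful compounds if the reporters cannot respond properly. A marker in the tat/rev intron can deplete both proteins. Too little Tat creates artificial latency, and too little Rev restricts output after stimulation. Your constructs share this placement, so agreement between them is no protection.

Experience with such designs is mixed across labs, so qualify yours first. Transfect each alongside its unmodified parent and measure spliced tat, spliced rev and their combined level by RT-qPCR, using gag as the reference. A construct with near-parental values can enter the screen. For one with much lower values, move the marker downstream of the second coding exons and remeasure before screening.

Next, titrate the accepted reporters and plot the active share of infected cells against total infection. Heavier infection can reduce the latent pool, so choose doses that infect equal percentages of cells. Split each infected culture between compounds and vehicle. Then rank the compounds by their gain over vehicle, and advance the strongest whose gains exceed the variation among vehicle replicates.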